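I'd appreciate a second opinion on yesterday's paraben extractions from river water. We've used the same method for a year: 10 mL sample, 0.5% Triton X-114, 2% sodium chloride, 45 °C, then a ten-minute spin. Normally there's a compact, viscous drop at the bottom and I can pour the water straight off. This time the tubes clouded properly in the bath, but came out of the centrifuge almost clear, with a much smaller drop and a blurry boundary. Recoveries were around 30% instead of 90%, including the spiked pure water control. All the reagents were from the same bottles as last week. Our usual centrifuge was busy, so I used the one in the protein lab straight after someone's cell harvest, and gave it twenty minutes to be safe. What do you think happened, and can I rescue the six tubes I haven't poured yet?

The centrifuge was almost certainly still cold from the cell harvest. Below its cloud point, roughly 20 to 25 °C, Triton X-114 redissolves and releases the parabens, and the longer spin gave it more time to cool. Your six tubes should be recoverable because nothing has been lost.

1. Mix them and return them to 45 °C for 10 to 15 minutes.
2. Spin one for ten minutes in your usual centrifuge, or one prewarmed to 35 to 40 °C, rotor included.
3. If the compact drop returns, process the rest alongside a fresh spiked control.

If it stays small, check that fresh control. Normal separation there means you should re-extract fresh aliquots, while failure suggests remaking the Triton and salt solutions. When borrowing a centrifuge, feel the rotor first, since it stays cold longer than the chamber.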